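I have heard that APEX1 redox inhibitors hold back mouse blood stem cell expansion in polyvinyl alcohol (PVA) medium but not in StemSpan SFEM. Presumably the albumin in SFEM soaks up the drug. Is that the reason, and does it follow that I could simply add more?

The effect is real: stem cell yield falls by about half in PVA, with no detectable loss in SFEM, even at raised doses. Its cause is unsettled. To lower yield, enough drug must be free, and the cells must need the signal it blocks. Albumin binding could defeat the first condition, while SFEM cultures' more abundant inflammatory cytokines could defeat the second. Either way, an unchanged SFEM count cannot show that the target is dispensable, and changing medium helps. Retest in PVA, comparing absolute day-7 stem cell counts with matched vehicle cultures.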